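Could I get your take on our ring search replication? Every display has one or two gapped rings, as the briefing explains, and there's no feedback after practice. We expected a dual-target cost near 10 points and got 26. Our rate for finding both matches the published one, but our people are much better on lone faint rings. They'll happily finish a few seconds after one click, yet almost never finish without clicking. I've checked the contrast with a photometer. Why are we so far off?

Your lone-ring baseline is probably inflated because the briefing says "one or two". People know there is always a ring, so they persist until they find a lone faint one, but feel free to stop after an obvious one. That widens the cost without changing how often they find both.

Check the original's exact instructions and trial mix, and match them. Otherwise, brief people to expect zero, one or two rings. Without feedback, the wording alone can be enough, though making about 20 percent of displays empty keeps it honest. In a dozen fresh participants, finishing without a click should become more common and lone faint accuracy should fall, while finding both changes little.

Meanwhile, as a diagnostic, rescore lone-ring hits as misses if they came after that person's usual finishing time on trials with an obvious ring. The cost should shrink. If neither check moves it, or the original also promised a ring, compare time limits and feedback with the original.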